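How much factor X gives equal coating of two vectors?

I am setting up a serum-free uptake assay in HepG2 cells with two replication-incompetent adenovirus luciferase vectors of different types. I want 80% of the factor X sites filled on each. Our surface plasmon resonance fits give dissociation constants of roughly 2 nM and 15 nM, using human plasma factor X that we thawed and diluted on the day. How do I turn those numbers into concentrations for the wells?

For 1:1 binding, the free concentration needed is KD × f/(1 − f), so 80% occupancy takes four times KD. However, I would remeasure those constants first.

Factor X isolated from plasma may include enough factor Xa, its active protease form, to interfere with the binding measurement. Only certain adenovirus types are affected, so using one stock does not make your two values comparable. A gel may not reveal Xa, and size exclusion removes it poorly. Inactivation is the essential step.

1. Mix GGACK, an irreversible Xa inhibitor, into the thawed factor X to 125 µM. Keep it on ice for 30 minutes. Do this for both vectors' runs.
2. Separately dialyze the protein and each vector at 4°C against 10 mM HEPES (pH 7.4), 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Check inactivation with a chromogenic Xa substrate.
3. Quantify the protein. In a 1 cm cell, an A280 of 1.16 means about 1 mg/mL, or 17 µM.
4. Supplement fresh dialysis buffer with 0.1% BSA and 0.05% polysorbate 20 for running and dilutions.
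5. Load a new chip with roughly 300–5,000 response units of particles, staying as low as practical.
6. Locate each KD with a pilot, then inject at least four surrounding concentrations, one twice, at 50 µL/min. Include one long dissociation if binding is tight.
7. Between cycles, apply running buffer with 3 mM EDTA replacing the calcium and magnesium for two minutes, then normal running buffer for one.
8. Subtract reference and blank signals and fit a 1:1 model globally. Use KD = koff/kon for your wells only if the fit is good.

Your numbers could rise, fall or stay put. The warning comes from practical experience without comparative data, and capsid cleavage remains an unproven cause. Testing mock-treated against inhibited protein, each on fresh surfaces, will show whether your vectors are affected.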